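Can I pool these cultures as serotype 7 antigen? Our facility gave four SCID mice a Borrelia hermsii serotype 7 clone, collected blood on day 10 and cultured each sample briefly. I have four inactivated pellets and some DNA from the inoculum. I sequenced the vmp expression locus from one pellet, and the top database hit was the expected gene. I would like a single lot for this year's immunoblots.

People usually trust the SCID host and the top hit, but neither establishes purity. Antibodies clear the founder, whereas the gene conversion that creates variants happens without them. The founder can therefore remain your best match in a mixed culture. Plan on most day-10 cultures being detectably mixed.

Keep the pellets separate and amplify the expression locus from each. Run uncut and restriction-digested products beside those of the inoculum. Once you have excluded partial digestion, extra bands or fragments adding up to more than the amplicon suggest a mixture. Look for overlapping peaks in the traces too, and resolve doubtful ones by amplicon cloning or deep sequencing. Pool only pellets pure enough for your assay, and confirm the protein by immunoblot.

If few qualify, request an earlier harvest with minimal outgrowth. You could start at day 3, when switching has gone undetected in immunocompetent mice, but that timing is untested in SCID mice. Even the day-10 expectation rests on limited evidence, so let a pilot with serial typing decide.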